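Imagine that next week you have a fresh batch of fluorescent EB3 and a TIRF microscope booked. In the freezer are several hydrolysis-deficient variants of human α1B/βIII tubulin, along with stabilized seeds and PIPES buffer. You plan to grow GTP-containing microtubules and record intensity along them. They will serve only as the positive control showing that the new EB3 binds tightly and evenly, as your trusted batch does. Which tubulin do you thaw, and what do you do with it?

Most of you would reach for αE254Q on its own, the most conservative substitution that blocks hydrolysis. Here you would be right.

Recall when that choice causes trouble. Pure Q elongates and nucleates faster than wild type, and with EB3 it grows more curved. If you want microtubules that assemble like a normal cap, you use 20% Q with 80% αE254N. But these microtubules are only a positive control for binding. Nobody will interpret their speed, number or shape. Pure Q resists catastrophe and binds EB3 tightly and uniformly, which is everything the job requires.

First, prepare two passivated flow chambers, attach the seeds, and wash out any that remain loose. Second, thaw the Q tubulin, keep it on ice, and spin it cold to remove aggregates. Clarify both EB3 batches too, and measure their concentrations. Third, make up about 10 µM Q with 1 mM GTP in your PIPES imaging buffer, including an oxygen scavenger. Split it, and add the new EB3 to one half and the trusted EB3 to the other, each at 40 nM.

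Fourth, flow each mixture into its chamber, warm to your usual growth temperature, and wait for extensions several micrometers long. If the field becomes crowded, use less tubulin in both. Fifth, image the chambers with identical laser power, exposure and illumination angle. Sixth, draw line profiles along the extensions, following any bends and avoiding seeds and crossings. Subtract the neighboring background, and allow for any difference in labeling between batches.

Now make the call. If even the trusted batch looks dim, fix the chamber or imaging conditions and repeat. If only the new batch is weak or clumpy, purify it again. If both give a similarly bright, continuous coat, aliquot the new EB3 and put it to use.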